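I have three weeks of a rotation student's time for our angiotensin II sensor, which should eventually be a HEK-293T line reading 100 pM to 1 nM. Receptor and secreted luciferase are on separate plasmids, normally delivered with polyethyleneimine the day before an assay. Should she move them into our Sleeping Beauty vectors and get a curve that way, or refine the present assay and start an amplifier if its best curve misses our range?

Think about what that best curve would be an average of. Overnight delivery leaves some cells with a few templates and others with a great many. Whenever a signalling system is put together so unevenly, its background and responsiveness probably vary with the load, and the bulk measurement can be a poor guide to the same parts expressed steadily. Refining the recipe alters the typical load, but the cells remain unequal.

Your receptor is subject to exactly this, and in your system the penalty can be a rightward shift of a hundredfold or more. She could optimise carefully, still miss the range, and spend her remaining days amplifying a sensor that was already sensitive enough. The size of the shift isn't established widely enough to correct for by arithmetic.

Have her make the transposons, because the EC50 to trust comes from cells with the receptor integrated. For 600,000 cells, use 500 ng receptor plasmid, 2,000 ng reporter plasmid and 250 ng transposase plasmid with 12 µg polyethyleneimine for 16 hours. After about ten days under both selection drugs, she can assay the uncloned pool from 1 pM to 10 µM. She should examine your lowest target directly: with an EC50 of 0.5 nM and a Hill slope of one, 100 pM gives only a sixth of the response range. It needs to exceed the vehicle mean plus three standard deviations. If it barely does, screen clones, and leave the amplifier until stable cells have proved insufficient.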